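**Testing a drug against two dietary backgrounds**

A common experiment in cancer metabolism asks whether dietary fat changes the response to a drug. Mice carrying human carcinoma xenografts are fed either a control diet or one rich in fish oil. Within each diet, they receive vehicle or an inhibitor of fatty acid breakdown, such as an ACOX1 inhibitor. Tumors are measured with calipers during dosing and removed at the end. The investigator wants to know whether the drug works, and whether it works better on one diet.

Judge efficacy by how much living cancer remains. On a fish-oil-rich diet, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently because fluid, necrosis and possibly stroma occupy their space. Calipers can then miss both the response and its dependence on diet, and excised weight probably shares the fault.

1. Name histological viable cancer burden as the primary endpoint in advance. Use calipers for randomization, growth curves and humane limits.
2. Harvest every arm after equal treatment time, even when growth curves overlap.
3. Photograph and weigh each tumor. Bisect it, drain it in a standard way and reweigh it. The difference is fluid.
4. Gently fix and paraffin-embed complete cross-sections, then cut at least three evenly spaced levels.
5. Stain for pan-keratin, vimentin and nuclei. Locate necrosis on adjacent H&E sections.
6. Scan each section in full and analyze it blind with fixed thresholds. Choosing well-preserved fields discards the regions where the drug acted.
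7. Accept only keratin-positive cells with intact nuclei outside necrosis, because debris can retain keratin. Exclude skin, and score vimentin-positive, keratin-negative stroma separately.
8. Divide viable cancer-cell area by total tissue area, which includes necrosis and stroma but omits tears and drained cavities. Multiply this fraction by drained weight to obtain one burden per mouse, and report both components.
9. Compare drug with vehicle within each diet, and test the diet-by-drug interaction on log burden.

Check automated scores against manual annotations in all arms. Tabulate tissue loss by group, since torn sections may belong to the best responders.

The evidence for this bias is limited and its size is unsettled, so check whether fluid, necrosis or stroma explains any disagreement between bulk and burden. Size and weight suffice when composition is similar across arms. Cancers without dependable keratin need a human-specific marker instead.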